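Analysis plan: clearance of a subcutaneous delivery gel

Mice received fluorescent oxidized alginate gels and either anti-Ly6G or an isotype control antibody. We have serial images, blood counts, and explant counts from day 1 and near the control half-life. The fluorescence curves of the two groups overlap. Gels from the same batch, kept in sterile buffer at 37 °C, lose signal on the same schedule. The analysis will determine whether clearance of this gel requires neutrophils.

The gel disappears as quickly in sterile buffer as it does in a mouse. Oxidized alginate breaks down by hydrolysis, which here accounts for the rate of loss without any cells.

Overlapping curves would be inconclusive for a gel that depends on cellular oxidants, as hyaluronic acid can. The few neutrophils that escape an antibody may supply enough oxidant, so such a gel calls for oxidase-deficient hosts and for ablation followed by recovery. Our gel needs no contribution from surviving cells, and the ordinary comparison will serve.

We will subtract background and divide each implant's fluorescence by its early baseline. We will record any plateau and interpolate the time to 50% signal. Treating the mouse as the experimental unit, we will estimate the difference in half-life between groups with a 95% confidence interval. Depleted explant counts divided by control counts will document how well the antibody worked.

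If the interval excludes a meaningful delay, we will report that clearance is consistent with hydrolysis and does not require neutrophils at this site.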